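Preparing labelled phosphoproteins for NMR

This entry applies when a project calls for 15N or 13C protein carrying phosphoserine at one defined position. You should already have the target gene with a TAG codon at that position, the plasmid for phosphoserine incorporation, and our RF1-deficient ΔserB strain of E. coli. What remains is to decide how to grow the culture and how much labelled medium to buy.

Grow the cells from low density in complete labelled medium, and keep expression warm. Without RF1, near-cognate tRNAs can fill the TAG position with ordinary amino acids. Dense cultures moved into cool minimal medium therefore yield well, but as little as a tenth may be phosphorylated.

1. Rehearse in unlabelled complete medium at 25, 30 and 37°C, because evidence across sites is thin.
2. Run each purified sample and an unphosphorylated control on Phos-tag, and calculate shifted/(shifted + unshifted) intensity. Rank conditions by this fraction, since yield includes misread protein. Aim for 80–90%.
3. Dilute an overnight non-inducing starter 1:100 into labelled Celtone complete, which also provides the serine this strain requires. Never concentrate the cells.
4. Add 1 mM IPTG at OD600 0.6–0.8 to catch exponential growth. Stay at 37°C unless solubility demands 25–30°C.
5. Size the culture as required mass/(yield per litre × phosphorylated fraction × later recovery), because only modified protein counts.
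6. Repeat Phos-tag on the final batch and measure its mass, which helps distinguish misreading from phosphate loss.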